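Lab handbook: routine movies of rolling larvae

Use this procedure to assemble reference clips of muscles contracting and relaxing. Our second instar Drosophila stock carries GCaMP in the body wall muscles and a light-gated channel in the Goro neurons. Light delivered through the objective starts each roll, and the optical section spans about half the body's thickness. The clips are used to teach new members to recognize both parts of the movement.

1. Confirm which cells are driven. Exciting nociceptors through the objective yields mostly contracting views, because larvae roll toward nociceptive input. This stock drives downstream command neurons, so that one-sided sensory cue is absent.
2. Record as usual at about 60 frames per second, which resolves the turn. Goro activation can give both views, so no change of trigger or sixfold allowance is called for.
3. Sort and count clips by visible phase, since each shows only one.
4. Stop when both sets are filled, as they need not accumulate equally.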